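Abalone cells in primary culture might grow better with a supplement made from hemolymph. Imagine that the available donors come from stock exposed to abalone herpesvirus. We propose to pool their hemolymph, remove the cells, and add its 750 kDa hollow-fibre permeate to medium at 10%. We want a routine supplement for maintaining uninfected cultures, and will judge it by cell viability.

Let the pool contain C viral genomes per ml, let a fraction f cross the membrane, and let each culture receive V ml. The culture then receives C × f × V genomes, which can be a large number even when f is small.

For the related oyster virus OsHV-1, f is about 0.05 with one make of 750 kDa module. The log reduction, −log10(f), is only 1.3, and the permeate kills susceptible oysters by injection. Abalone hemolymph may behave differently, so f must be measured, along with the infectivity of what passes. Good cell viability would not establish the absence of virus.

A 750 kDa stage followed by a 500 kDa stage stops the killing in oysters and is a reasonable candidate here. Put about 10 ml of neat pooled hemolymph through both, bring the fractions back to their initial volume, and assay feed, retentate and permeate by abalone herpesvirus qPCR. Calculate the dose per culture. Then inject susceptible abalone with permeate, feed or seawater, including a known infectious control, follow survival, and test survivors by qPCR.

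Keep the supplement out of the clean culture room until it passes.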